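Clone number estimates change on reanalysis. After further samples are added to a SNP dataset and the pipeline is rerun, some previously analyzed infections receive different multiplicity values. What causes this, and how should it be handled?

The usual cause is that estimators such as THE REAL McCOIL infer clone numbers and population allele frequencies together. New samples shift the frequencies, so borderline infections can change value. Small shifts are expected.

Random variation between MCMC runs can also contribute, as can joint genotype calling or filters that now retain different SNPs.

To separate these, first compare the old samples' calls and retained loci, then rerun the original dataset with several seeds. Changed inputs implicate calling or filtering, while disagreement between seeds calls for longer chains. If both are stable, allele frequencies are the likely explanation. Large jumps in samples without heterozygous calls are artifacts, so with McCOIL's categorical method at low transmission, try lowering maxCOI and the starting value, M0, to locally realistic numbers.

For reporting, analyze the final dataset together with fixed software versions, filters and seeds, and give credible intervals. Run distinct populations separately, and check for batch effects if many values move one way.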